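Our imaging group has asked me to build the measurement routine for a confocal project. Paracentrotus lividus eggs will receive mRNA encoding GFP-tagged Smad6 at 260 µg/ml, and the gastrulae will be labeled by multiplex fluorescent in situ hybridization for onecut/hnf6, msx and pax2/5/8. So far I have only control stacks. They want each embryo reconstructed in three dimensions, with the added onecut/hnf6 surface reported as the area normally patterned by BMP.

These images arise from the removal of repression. Ectoderm appears to default to a ciliary band-like state, which Nodal prevents ventrally and Nodal-induced BMP2/4 prevents dorsally. A little Smad6 lifts the dorsal restraint. More also interferes with Nodal's related Smad machinery and lifts both. If I simply subtract control area from injected area, I could assign the entire ventral surface to BMP, however accurate my reconstruction is.

So the dose comes first. The guide values for smad6 mRNA in this species are under about 180 µg/ml for dorsal expansion and over about 220 µg/ml for expansion everywhere, with no safe call between. That makes 260 suspect. However, those values come from qualitative staining, and a tagged construct needs its own calibration, especially as injection volume and transcript quality also matter.

I will request 60, 120, 180, 260 and 450 µg/ml from one preparation, extending the series if it fails to bracket the change. Every dose needs chordin staining alongside msx and onecut/hnf6. The msx channel goes dark under either block, whereas chordin responds directly to Nodal and lets me infer whether that pathway still works.

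We must image chordin shortly after its onset at swimming blastula. The onecut/hnf6 measurement stays at gastrula, after its broad early expression has normally narrowed. I will score signals by territory, since total fluorescence would blend them, and mask the endoderm if we add foxA.

I also want reference stacks of Alk3/6 morphants, which retain ventral markers, and SB431542-treated embryos, which lose ventral and dorsal ones. My routine must not reject embryos for residual dorsal signal in the vegetal-most ectoderm. Nor should it expect pax2/5/8 everywhere after Nodal loss, since that marker turns radial within its animal-vegetal limits.

I will label the added area as BMP-dependent only at doses where msx is suppressed and chordin remains.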